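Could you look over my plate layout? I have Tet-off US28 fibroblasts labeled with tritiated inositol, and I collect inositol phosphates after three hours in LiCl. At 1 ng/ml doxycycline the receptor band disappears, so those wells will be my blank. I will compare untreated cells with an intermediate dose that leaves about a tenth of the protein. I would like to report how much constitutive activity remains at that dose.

Your blank still carries the US28 gene, and leaky expression too faint for a blot can signal substantially. Those wells could retain something like a fifth of the full reading. Subtracting them would erase real activity and exaggerate the effect of repression.

1. Add receptor-negative parental fibroblasts and use them as background.
2. Run zero and 1–1000 pg/ml doxycycline, with extra doses between 10 and 100 pg/ml.
3. Blot matching wells, using several exposures and serial lysate dilutions to find your detection limit.
4. Divide inositol phosphate counts by total incorporated label, then calculate (treated − background)/(untreated − background).
5. Plot that fraction against the fraction of protein left, and read your answer from the curve.

At your intermediate dose, expect around half the activity, although only a tenth of the protein remains. A small amount of US28 probably comes close to saturating the pathway even without agonist. The estimate has a narrow experimental basis, so let your own curve overrule it. A LiCl time course will show whether substrate depletion is flattening your highest readings.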